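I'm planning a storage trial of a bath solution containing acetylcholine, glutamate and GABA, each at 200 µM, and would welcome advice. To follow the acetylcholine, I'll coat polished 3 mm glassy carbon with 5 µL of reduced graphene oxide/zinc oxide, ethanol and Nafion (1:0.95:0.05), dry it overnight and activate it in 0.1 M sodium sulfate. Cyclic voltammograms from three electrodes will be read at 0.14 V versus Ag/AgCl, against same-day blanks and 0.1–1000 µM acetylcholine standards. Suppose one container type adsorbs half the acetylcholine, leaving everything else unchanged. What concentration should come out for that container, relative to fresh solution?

That container should read about half the fresh value, or roughly 100 µM against 200 µM.

The glutamate and GABA deserve a moment's thought, because they stay behind when the acetylcholine is lost. If they contributed current at 0.14 V, they would add a fixed background and make the loss look smaller. For example, with a linear response, they would together have to mimic 50 µM acetylcholine to move your result from 50% to 60%, since you would then be comparing 150 with 250.

There is little reason to expect anything that large. Both are saturated amino acids that are very difficult to oxidise at such a mild potential. The familiar interferents in this region are easily oxidised compounds such as dopamine and ascorbate, which you haven't included. Near neutral pH, Nafion also tends to favour cations such as acetylcholine over negatively charged glutamate and zwitterionic GABA. Finally, each is at only twice the acetylcholine concentration even after the loss, so there is no large excess to turn a feeble response into a substantial one.

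Acetylcholine itself has no easily oxidised group, so its signal depends on the activated coating, and your standards are what establish the size and shape of that response. Convert each electrode's blank-corrected current to concentration using its own calibration before taking the ratio. Over a range as wide as 0.1–1000 µM, the response may not be proportional, so half the concentration need not give half the current. Both 100 and 200 µM lie well within your standards, same-day calibration takes care of drift over the storage period, and the three electrodes will show you the scatter.

Expect a stored-to-fresh concentration ratio of about 0.5, with no correction needed for glutamate or GABA.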